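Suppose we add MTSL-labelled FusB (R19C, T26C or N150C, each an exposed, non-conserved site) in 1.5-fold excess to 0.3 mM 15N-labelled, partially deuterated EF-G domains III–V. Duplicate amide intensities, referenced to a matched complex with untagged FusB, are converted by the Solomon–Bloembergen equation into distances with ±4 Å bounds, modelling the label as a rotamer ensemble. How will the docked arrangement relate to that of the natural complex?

The docking will represent the natural complex provided that the labels leave binding intact and the broadening comes from the intended positions. Exposed, non-conserved sites are unlikely to carry essential contacts, and three separate mutants would hardly distort binding in the same way. FusB does have native cysteines, but those in its zinc finger are protected by metal coordination and should react much more slowly than an exposed thiol. Amide shifts matching those of the untagged complex would confirm normal binding from spectra already being collected.

Excess labelled FusB could also relax amides through random encounters. Binding is tight and one-to-one, so EF-G will be essentially saturated, leaving about 0.15 mM free label. At a rough few per second per millimolar, this adds less than about 1 per second to relaxation, whereas useful restraints correspond to roughly ten per second or more. A substantially populated secondary site would be needed to mislead the docking, and nothing given suggests one.

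The remaining concern is the conversion of intensities into distances. Untagged FusB supplies a reference complex of practically the same mass and tumbling rate, and the rotamer ensemble accounts for movement of the label. The sixth-power dependence also makes the calculation forgiving, since even a twofold error in the relaxation enhancement changes a distance by only about 12%, or 2–2.5 Å at 20 Å. This lies within the bounds. Peaks erased by the label should supply only upper limits, and unaffected peaks only lower limits.

The docked arrangement should therefore reproduce the natural complex in its binding surface and overall orientation, to within roughly a few ångströms. Rotation will be somewhat less well defined than position because residues 19 and 26 are near each other. Individual side-chain contacts, and any regions lacking observable amides, will not be established by these restraints.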